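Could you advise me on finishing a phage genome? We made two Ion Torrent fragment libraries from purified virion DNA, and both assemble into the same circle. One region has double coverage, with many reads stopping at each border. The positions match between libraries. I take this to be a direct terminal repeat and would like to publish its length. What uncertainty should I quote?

Your reads cannot supply that uncertainty. When terminal DNA is underrepresented, the read edges and the coverage border move inward together, and libraries made alike can share the error. A convincing peak may sit about 75 bp inside the real end, even if the opposite peak is exact.

I would proceed as follows.

1. Keep your two peaks as candidates.
2. Design an outward-facing primer within the repeat, 150–250 bp from each.
3. Run Sanger reactions directly on virion DNA, reading well beyond both candidates.
4. Locate the untemplated A where each trace falls to about half height. One repeat copy has ended there, and the preceding base is the terminus.
5. Calculate the length from those two bases.

Until then, write: "Both termini are approximate, and either may lie roughly 75 bp further out. The repeat length is a likely minimum."

Evidence for the size of this error is limited, and yours could be larger or absent. Leave the coordinates unadjusted until your own traces show where they belong.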